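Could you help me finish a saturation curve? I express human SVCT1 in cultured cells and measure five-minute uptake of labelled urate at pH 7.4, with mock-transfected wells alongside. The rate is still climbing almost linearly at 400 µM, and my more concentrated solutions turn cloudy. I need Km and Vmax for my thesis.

The usual approach is to fit whatever dissolves at neutral pH, but a nearly straight line determines only Vmax/Km. Alkaline buffer dissolves more urate, yet people dismiss it because dianion formation and cell stress seem bound to cost over half the activity. For SVCT1, expect five-minute uptake at pH 10 to be about the same as at pH 7.4.

The evidence is limited, so confirm this first with 10 µM labelled urate in sodium-matched Krebs–Ringer buffers, using 20 mM CAPS for pH 10. Divide cellular counts per milligram per minute by medium counts per microlitre, then subtract the mock value at each pH. Put a confidence interval on the ratio of these net clearances.

If the ratio is near one, uptake is linear with time and the cells stay intact, run the whole series at pH 10, up to 1.5 mM. Multiply clearance by concentration and fit v = Vmax × S/(Km + S). Label both constants as pH 10 values, and expect a loosely constrained Km, since it will probably lie near your top concentration.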